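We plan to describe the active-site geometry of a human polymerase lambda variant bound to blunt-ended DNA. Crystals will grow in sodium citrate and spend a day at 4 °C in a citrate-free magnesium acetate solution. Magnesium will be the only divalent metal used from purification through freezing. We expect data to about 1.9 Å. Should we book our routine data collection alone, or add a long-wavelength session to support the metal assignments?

The choice depends on which ions could be present. Longer wavelengths help when a polymerase crystal was grown in concentrated calcium, which can remain the main occupant of site A after a day-long cold magnesium soak. That finding rests on occupancy refinement in a single crystal form. For such crystals, one compares magnesium, sodium and mixed calcium/magnesium models, then seeks an anomalous calcium peak if doubt remains. Our crystals will meet no divalent metal except magnesium, so they have no calcium to retain.

We will assign sites A and B separately from omit density and coordination geometry, keeping metal-oxygen restraints loose. Distances near 2.1 Å with a clean difference map will support magnesium. Similar scattering with distances near 2.4 Å will support sodium, which the growth solution supplies. A site without convincing density will be left empty. We will report each ion's distances and B-factor, and refine the product fraction as a separate quantity.

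These ordinary checks address all of our candidates, so we will book the routine collection alone.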